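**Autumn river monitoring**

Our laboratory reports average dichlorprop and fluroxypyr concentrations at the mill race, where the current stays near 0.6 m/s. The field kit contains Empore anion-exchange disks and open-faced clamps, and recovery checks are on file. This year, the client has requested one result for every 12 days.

Twelve days in this current exceeds the week or so after which bare disks may start deteriorating.

1. Limit bare disks to screening for one to four days, because weakened disks are difficult to process.
2. Otherwise, fit 0.2 µm polyethersulfone membranes for protection. Calibrate with them attached, since they slow uptake.
3. Fit M(t) = M∞(1 − exp(−kt)) and retrieve by the half-time, ln(2)/k, unless uptake demonstrably stays linear. Even with covers, this can be just six days.
4. Test spares before lengthening bare exposures, because the one-week limit is only a provisional guide.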